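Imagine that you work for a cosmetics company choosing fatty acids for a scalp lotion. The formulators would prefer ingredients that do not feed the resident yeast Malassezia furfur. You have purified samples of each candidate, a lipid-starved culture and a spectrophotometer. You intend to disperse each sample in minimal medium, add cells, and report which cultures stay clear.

Your dispersant can decide that report. Choose Brij-58 because it works for baker's yeast mutants, and even 1 mM oleic or palmitic acid will appear not to feed this organism. Any faint growth with unstarved cells may just reflect leftover lipid. Instead, supply each candidate at 1 mM in 1% Tergitol NP-40, where those same two acids support efficient growth. Strain coverage is narrow, so first check both dispersants with and without palmitate. Believe a clear culture only when your palmitate control grows and your dispersant-only control does not.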